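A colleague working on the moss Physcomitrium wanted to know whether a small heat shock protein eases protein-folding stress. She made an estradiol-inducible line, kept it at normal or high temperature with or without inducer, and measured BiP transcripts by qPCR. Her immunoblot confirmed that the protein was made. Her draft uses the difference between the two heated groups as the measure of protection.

The draft needs heated parental moss, with and without estradiol. In Arabidopsis accumulating the stress metabolite MEcPP, estradiol can suppress folding-stress markers in plants that have no estradiol-inducible gene. Whether heated moss behaves similarly is uncertain, and her blot cannot tell her.

She should heat both genotypes together, dropping the unheated groups if space requires. Using Ct(reference) − Ct(BiP), she should subtract the parent's estradiol-minus-vehicle difference from the transgenic line's, then test the genotype × estradiol interaction. Only a decline beyond the parent's supports a role for the protein.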